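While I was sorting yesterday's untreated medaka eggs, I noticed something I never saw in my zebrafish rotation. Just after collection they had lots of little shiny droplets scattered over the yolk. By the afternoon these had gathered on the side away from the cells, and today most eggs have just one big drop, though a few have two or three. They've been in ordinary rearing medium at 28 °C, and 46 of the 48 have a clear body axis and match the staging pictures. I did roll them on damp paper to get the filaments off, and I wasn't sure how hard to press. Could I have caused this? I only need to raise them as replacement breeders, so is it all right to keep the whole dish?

No, you didn't cause this, and yes, you can keep them. Those are oil droplets, a normal part of the medaka egg. They start out scattered over the yolk, move to the vegetal pole, opposite the cells, after fertilization, and merge into one large globule that the young fish uses as an energy reserve. Zebrafish eggs don't have them, which is why they are new to you. The eggs with two or three drops are fine too, as the drops merge at slightly different rates.

Having 46 of 48 on schedule is a very good result and says that your rolling was gentle enough. The chorion becomes tough after fertilization, and light fingertip pressure, just enough to move the egg along the paper, is all you need. A damaged egg usually goes soft, collapses or turns cloudy.

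Have another look at the two without a clear axis. Remove them if they are cloudy or have no embryo, since dead eggs grow mold that spreads to their neighbors. If you aren't sure, give them another day in a separate dish. A faint tint of methylene blue in the medium helps, because it discourages mold and stains dead eggs blue.

Keep the rest spread out at 28 °C and change the medium every day or two. They should hatch at around seven to ten days, so have some fine powdered fry food or paramecia ready, and move the hatchlings to a shallow tank with little or no flow.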